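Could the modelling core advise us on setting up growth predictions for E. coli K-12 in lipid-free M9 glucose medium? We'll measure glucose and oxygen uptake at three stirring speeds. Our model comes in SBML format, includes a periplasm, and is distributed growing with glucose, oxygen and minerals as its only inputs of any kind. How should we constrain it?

Oxygen transfer would ordinarily be the main uncertainty, but you'll be measuring uptake directly. A minimal medium also obliges a model to build every biomass component, which can expose gaps previously filled by artificial sources. The human model Recon3D 3.01, for example, gets its generic acyl groups from a triglyceride sink. With sinks closed, it won't grow without lipid until real acyl-CoAs are pooled into those groups.

That failure requires the default growth to depend on an input that the medium lacks. Your model already grows on nothing but ingredients of aerated M9, so its routes to all its biomass lipids must be complete.

Use the standard setup. Keep the mineral exchanges and secretion bounds as supplied, set glucose and oxygen uptake to the measured rates, and maximise biomass for each stirring speed.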